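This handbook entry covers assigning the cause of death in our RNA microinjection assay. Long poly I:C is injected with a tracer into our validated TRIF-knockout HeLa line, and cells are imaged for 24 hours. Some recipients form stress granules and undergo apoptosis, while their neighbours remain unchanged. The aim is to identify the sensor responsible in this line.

Such images arise when dsRNA sensing arrests translation and triggers death. In TRIF-competent HeLa, endosomal signalling also contributes, even after injection, because PKR depletes the caspase-8 inhibitor cFLIP. This line lacks TRIF, so TLR3 cannot signal and ordinary cytosolic analysis is appropriate.

1. Inject buffer into control cells, because needle damage can kill.
2. Delete PKR and MAVS separately to distinguish translation arrest from RIG-I/MDA5 signalling.
3. Compare death curves, since protection may appear as delay.
4. Restore whichever gene mattered to exclude off-target effects, then credit that cytosolic pathway in this line.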